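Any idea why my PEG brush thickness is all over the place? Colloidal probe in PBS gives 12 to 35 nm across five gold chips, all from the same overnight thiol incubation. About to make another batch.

Hold off on the new batch, because my first suspect is the measurement. Apparent thickness shifts with contact point, incomplete compression and debris on the bead.

Measure five spots on the thinnest chip, then the thickest, then the first again, using one probe and the same load, with bare gold before and after. If values drift or the gold develops soft repulsion, clean or replace the probe. Calibrate deflection sensitivity on bare gold in PBS, and read thickness at a fixed force threshold.

If the chips differ reproducibly, suspect grafting density, usually from unevenly clean gold. Give the next set 15 minutes of UV-ozone, rinse in ethanol and immerse immediately in fresh thiol. Scatter within chips suggests patchiness or roughness, so try template-stripped gold. Dry ellipsometry can independently check coverage.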